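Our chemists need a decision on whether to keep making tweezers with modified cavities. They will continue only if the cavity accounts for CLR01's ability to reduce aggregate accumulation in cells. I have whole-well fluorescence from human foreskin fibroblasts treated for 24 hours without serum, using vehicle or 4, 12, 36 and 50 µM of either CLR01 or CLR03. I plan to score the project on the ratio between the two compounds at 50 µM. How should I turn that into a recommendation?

Establish which CLR03 doses leave the cells healthy before you calculate any score. In this setting the control may depress viability once it exceeds about 17 µM, even though CLR01 is usually tolerated at 50 µM. Fewer healthy cells mean less fluorescence in your denominator, which pushes the ratio toward 1 and could end a sound chemistry program.

The size and onset of this toxicity are not well established. Run a companion plate with the same batches and culture conditions, covering your doses plus 20 and 28 µM. Measure MTT and count nuclei, and retain for each compound only the doses that reach 90% of vehicle on both.

Base the recommendation on equal-dose pairs that survive this filter, most likely 4 and 12 µM. A reduction with CLR01 there, while CLR03 resembles vehicle, supports continuing. Where only CLR01 passes, express its effect relative to vehicle, which shows activity without identifying its cause. If activity appears only at those upper doses, tell the chemists that the cavity's contribution is still unknown, and that these data do not justify stopping.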